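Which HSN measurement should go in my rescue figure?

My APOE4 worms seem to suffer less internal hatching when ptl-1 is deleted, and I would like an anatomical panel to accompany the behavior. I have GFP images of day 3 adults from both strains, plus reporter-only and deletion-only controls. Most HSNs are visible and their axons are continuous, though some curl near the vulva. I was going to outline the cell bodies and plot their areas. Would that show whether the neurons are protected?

Score those curls. Area cannot show protection, because losing ptl-1 by itself makes somas look bigger and fainter without causing more internal hatching.

Raise a fresh cohort on FUdR from mid-to-late L4, so that larvae cannot distort the neurons, and image 80–100 per strain on day 3. A normal proximal axon heads straight ventrally, or forward and then squarely down. Count extra right angles, odd 45° stretches and forward hooks as abnormal, then compare the abnormal fractions by chi-squared test.

Such shapes resemble pathfinding mistakes, but with APOE4 they become commoner during adulthood. Verify that yours are rare at L4 and day 1, with somas in the usual place.

Keep a separate, blinded tally of blebs, beads and missing processes or cells, which appear less consistently. Check any vanished soma by DIC, since its GFP may just be faint.

Support for this readout comes from one lab, so confirm that your scores rank the strains as internal hatching does in fertile siblings. Label the panel "age-related axon dysmorphia", because a bent axon does not establish death.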